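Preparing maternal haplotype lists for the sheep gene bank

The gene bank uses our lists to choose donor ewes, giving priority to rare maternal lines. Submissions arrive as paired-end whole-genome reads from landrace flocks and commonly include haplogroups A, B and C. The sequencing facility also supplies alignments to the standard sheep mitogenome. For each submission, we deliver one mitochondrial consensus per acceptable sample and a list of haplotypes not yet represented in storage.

Always realign a ewe to her own lineage before deciding whether her sample is acceptable. A distant reference can add false mixed sites and missing bases, so filtering the supplied alignments may discard the very lines the bank wants. High coverage and strict calling thresholds do not prevent this.

1. Assign haplogroups from a coding-region tree built with the supplied alignments. Reject nothing for mixed sites yet, since those counts may reflect ancestry.
2. Select a complete reference near the root of each major haplogroup, so that it represents the whole group. Avoid gaps, nonsense variants, numerous private mutations and clustered reversions, which can signal sequence errors.
3. Align every sample to each reference separately. Use deduplicated, properly paired primary alignments, mapping quality above 30, base quality of at least 20, depth of at least five and a minor allele fraction of at least 0.15. Fixed settings isolate the effect of the reference.
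4. Tabulate mixed and missing coding positions, and compare references within each haplogroup by a paired rank test. Groups that each fare worse on another's reference indicate bias. We measure this because the supporting evidence is limited to one pipeline without independently validated calls.
5. Carry forward only the haplogroup-matched alignments, build the consensuses from them, and compare the groups' counts again. This step matters most, because it gives each lineage a fair chance of passing.
6. Calculate Q3 + 1.5 × (Q3 − Q1) for mixed counts and for missing counts, where Q1 and Q3 are the lower and upper quartiles. Exclude samples above either limit. Pool haplogroups only if their distributions agree, and otherwise set separate limits so that one group is not penalized.
7. List haplotypes from the passing sequences. Treat remaining mixed sites cautiously, since nuclear copies and contamination can survive realignment. If heteroplasmy figures are also requested, give them before and after exclusion.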